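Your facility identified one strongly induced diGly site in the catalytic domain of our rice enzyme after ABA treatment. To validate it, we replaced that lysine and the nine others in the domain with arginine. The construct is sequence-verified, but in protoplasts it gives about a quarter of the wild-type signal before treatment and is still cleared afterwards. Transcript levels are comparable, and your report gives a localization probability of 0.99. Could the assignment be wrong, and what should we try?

The assignment is probably right. A probability of 0.99 is strong support for the position, provided the peptide is correctly identified, and your result doesn't contradict it. The likeliest problem is that ten substitutions in a catalytic domain have destabilized the fold. With comparable transcripts, a quarter of the starting signal suggests removal by quality control, which could mask any effect on the ABA response.

The next possibility is that ABA-induced ubiquitination moves to lysines outside the domain or on the tag. Third, the site may be real but regulate something other than turnover, with clearance occurring by another route. If you detect the protein with an antibody against this domain, also rule out a damaged epitope by blotting for a tag.

I'd go back to wild type and make the single lysine-to-arginine mutant, plus one that also replaces only its two or three nearest exposed neighbors on an AlphaFold model. Spare catalytic, cofactor-binding and buried lysines. Compare these with wild type and your current mutant for activity and solubility, then run a cycloheximide chase (about 100 µM, over 0 to 6 hours) with and without your usual ABA dose. Include 50 µM MG132 and a co-transfected reference, and normalize each construct to its own starting level.

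Low activity and rapid loss without ABA would point to misfolding in the ten-site mutant. If a smaller mutant starts at normal levels and resists ABA, you have your validation. If it is still cleared and MG132 protects it, redundancy is likely, so replace exposed lysines outside the domain or look for the degron, often near an ABA-regulated phosphosite. If MG132 doesn't protect wild type either, test vacuolar degradation with 1 µM concanamycin A.

Meanwhile, ask us to recheck the spectrum, whether the peptide is unique among rice paralogs, and the alkylating reagent, since iodoacetamide can mimic diGly. Targeted MS against a synthetic modified peptide would settle any remaining doubt about its identity.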